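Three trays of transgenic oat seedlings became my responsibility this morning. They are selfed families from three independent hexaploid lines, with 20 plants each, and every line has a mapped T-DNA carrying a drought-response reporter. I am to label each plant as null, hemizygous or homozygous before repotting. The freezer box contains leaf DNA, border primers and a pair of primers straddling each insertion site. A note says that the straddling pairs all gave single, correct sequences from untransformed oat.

I should sequence the straddling product from any seedling with two bands before I write "hemizygous" on its label. The note only tells me what the primers do when their ideal template is present. A homozygote offers no short version of that template, leaving them free to amplify a homeolog that may run at the same position. Untransformed oat and water would both look fine while every homozygote got the wrong label. How often this occurs isn't established, so each site needs its own check.

At the computer, I need an alignment of each site with its homeologs and paralogs. The primers should end on bases unique to the target, with further differences between them so that a read reveals its origin.

At the bench, I try both junctions for each line, note any failure, and run the border and straddling reactions on all the seedlings. Assuming disomic inheritance, about five of 15 carriers should be homozygous. Finding none has probability (2/3)^n, already down to about 4% with eight carriers.

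Next I compare the two-band plants' reads with each homeolog and with the oat sequence in the junction product. Agreement with the target supports hemizygosity. Consistent differences at diagnostic positions make the plant a probable homozygote.

Off-target reads call for new primers with extra 3' mismatches against the homeologs, even if the amplicon has to grow. I can trust them once the band vanishes from the suspects and persists in hemizygous siblings. With one confirmed homozygote kept as a negative control, I can drop the sequencing.

On-target reads in a family without homozygotes point to the insertion itself. A missing junction would hint at a deletion or rearrangement without proving it. I would favor the other lines and expect no particular ratio from that one.

For the plants we keep, I'll sow about 16 selfed seeds without selection and test the junction. Homozygotes give only positives, whereas normal hemizygotes reveal a negative 99% of the time. Marker resistance could come from another insertion, so it cannot settle this.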